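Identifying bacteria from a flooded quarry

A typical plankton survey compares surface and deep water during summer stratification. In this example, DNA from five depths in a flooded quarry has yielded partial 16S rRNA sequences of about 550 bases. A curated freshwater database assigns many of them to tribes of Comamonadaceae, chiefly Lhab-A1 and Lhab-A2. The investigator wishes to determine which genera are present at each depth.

Database names are provisional at this resolution, since minor reference alignment errors can merge distinct lineages. Lhab-A2 appears to be such a mixture, containing *Limnohabitans* and *Polaromonas*-related organisms. Assignment therefore requires four steps.

1. Combine the queries with references spanning each tribe and long sequences from cultured members of all neighbouring genera.
2. Remove every gap and realign the entire set.
3. Construct trees from both untrimmed sequences and the shared 550-base region.
4. Assign genera only to groups supported at both lengths, recording the remainder by family and database label.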